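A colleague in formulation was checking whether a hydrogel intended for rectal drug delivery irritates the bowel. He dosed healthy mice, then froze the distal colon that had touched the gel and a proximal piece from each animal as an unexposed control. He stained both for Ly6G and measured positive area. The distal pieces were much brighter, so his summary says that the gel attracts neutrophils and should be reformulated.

This comparison could look the same in mice that never received gel. Distal colonocytes normally express Ly6G strongly, while proximal epithelium expresses little or none. The design therefore confuses exposure with anatomy, and a clean isotype control would not rescue it.

He needs sham-dosed animals sampled at the same distance from the anus and, above all, a different definition of a neutrophil. He should stain for neutrophil elastase, EpCAM and DAPI, identify the epithelium first, and count elastase-positive cells lacking EpCAM. A subset should be checked for lobed or ring-shaped nuclei, with cells inside epithelium or crypt abscesses scored manually. Each animal's total is then divided by the length of muscularis mucosae examined.

Detection of epithelial Ly6G has not been established for every clone or fixation, so he should include Ly6G in a pilot on untreated proximal, untreated distal and inflamed colon. Continuous positive rows in untreated distal lining, with almost no elastase-positive cells, would point to colonocytes. The present images do not justify reformulating.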